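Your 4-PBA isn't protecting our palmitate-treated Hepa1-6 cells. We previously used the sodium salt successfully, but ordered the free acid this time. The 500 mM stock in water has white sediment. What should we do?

Your free acid almost certainly hasn't dissolved, so the cells are getting much less than you intended. Unlike the sodium salt, it is poorly soluble in water and won't approach 500 mM without neutralization. Discard that stock, since filtering would just remove most of the drug.

For 10 mL of 500 mM, stir 0.821 g of free acid (164.2 g/mol) into about 3 mL of water and gradually add one equivalent of NaOH, roughly 5 mL of 1 M. Add the last portion dropwise, allowing the solid to dissolve, until the solution is clear at pH 7.4. Make up to volume, filter sterilize and freeze aliquots at −20°C. You now have the sodium salt and can use your previous molar dose, typically 1 to 5 mM.

Alternatively, reorder the salt. A 1 M stock of the acid in DMSO also works, but 5 mM brings 0.5% solvent with it, so match the vehicle and check the medium's pH.

On the next plate, compare palmitate with and without the new stock, alongside BSA and 4-PBA alone, and include any leftover sodium salt. If a clear, neutral stock still fails, check whether your palmitate preparation or BSA lot has changed, because more unbound palmitate can overwhelm the protection.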